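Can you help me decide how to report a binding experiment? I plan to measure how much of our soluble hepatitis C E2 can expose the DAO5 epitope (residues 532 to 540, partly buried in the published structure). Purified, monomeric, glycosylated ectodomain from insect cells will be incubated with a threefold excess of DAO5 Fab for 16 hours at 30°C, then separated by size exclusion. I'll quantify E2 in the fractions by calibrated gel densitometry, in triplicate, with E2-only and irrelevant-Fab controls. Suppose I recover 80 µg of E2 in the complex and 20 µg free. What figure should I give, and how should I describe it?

I picture one E2 molecule spending sixteen hours at 30°C. Its epitope may be tucked away most of the time, but whenever it opens, a Fab has a chance to catch and hold it. Even a rarely open molecule can end up in the complex. The assay therefore accumulates molecules able to expose the epitope, which matches your question, although it cannot say how many are open at any instant.

Could the molecule simply fall apart during that wait and expose the site through damage? E2 is a sturdy, heavily disulfide-bonded protein, and 30°C is mild. Damage would have to affect a large part of the preparation to explain this much binding, and that would probably show as aggregation or degradation in the E2-only control. On the column, some complex might dissociate as free Fab is left behind, but that would lower the figure, and a discrete complex peak would suggest little loss.

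I also consider the molecule's origin. Insect cells give it smaller glycans than mammalian cells would, which could change how easily the Fab gets in. That could matter for a claim about virions, but you are asking about this preparation. However strong the host effect is, it is a property of the protein you set out to measure, so it does not distort the fraction.

I would report 80%, from 80 µg divided by the 100 µg recovered, along with the triplicate spread and recovery relative to input. Assuming the controls show no shift, I would write: "About 80% of the recovered soluble, insect-cell-derived E2 could expose the DAO5 epitope, as measured by complex formation with a threefold excess of Fab after 16 hours at 30°C." I would not describe that as 80% being open beforehand, or call the remaining 20% incapable of binding, since it may be slower to bind or may have dissociated.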